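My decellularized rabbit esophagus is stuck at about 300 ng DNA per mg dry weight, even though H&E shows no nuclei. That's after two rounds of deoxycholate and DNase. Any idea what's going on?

Most likely the nuclei have lysed but their DNA is still trapped in the wall, which H&E shows poorly. I'd consider these causes in order:

1. The DNase isn't penetrating. The epithelium and thick muscle are both barriers, so open the tube or circulate enzyme through the lumen as well as outside. Strip the muscle if you only need mucosa and submucosa.

2. The DNase isn't working well. Leftover deoxycholate precipitates with the magnesium and calcium it needs, and EDTA chelates them. Wash thoroughly, then use fresh enzyme at 100 to 200 U/mL in Tris, pH 7.5, with 5 mM magnesium chloride and 1 mM calcium chloride, for 4 to 6 hours at 37°C.

3. The fragments aren't washing out. Add 1 M NaCl for a few hours, then wash in PBS for 24 to 48 hours with several changes.

4. The assay is reading high. Absorbance at 260 nm also picks up RNA and contaminants, so confirm with PicoGreen if you used a NanoDrop.

To separate these, stain a cross section with DAPI and run the extracted DNA on a gel. Staining confined to the middle of the wall suggests poor access, widespread staining with long DNA suggests inactive enzyme, and fragments under 200 bp point to washing. If those fixes fail, try a few hours of 0.1% SDS, washed out before the DNase, accepting some GAG loss.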